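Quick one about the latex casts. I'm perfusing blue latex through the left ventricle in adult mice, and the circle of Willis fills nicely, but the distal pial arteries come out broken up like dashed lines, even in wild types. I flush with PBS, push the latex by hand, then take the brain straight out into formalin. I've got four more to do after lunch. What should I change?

My best bet is that the latex is still liquid when you remove the brain, so handling breaks the columns in the small arteries. This afternoon, leave the carcasses on ice for 30 to 60 minutes after injection, then fix the skinned heads in formalin overnight at 4°C. Dissect tomorrow, lifting the dura gently.

If gaps persist, check these in order:

1. Air may be entering at the syringe change, leaving clear gaps with rounded ends. Use a primed three-way stopcock and let bubbles rise out of the latex before loading.
2. Trapped blood or constricted vessels leave red gaps or thin, tapering casts. Flush with about 10 mL of warm PBS containing 10 U/mL heparin, adding 100 µM sodium nitroprusside if you have it.
3. Uneven pressure or clumps leave whole branches unfilled. Strain the latex, push steadily over about a minute, and clamp the heart before withdrawing the needle to stop backflow.

On the first mouse, reflect the scalp and look through the wet skull under the dissecting scope straight after injection. Continuous arteries mean the breaks come later, while gaps already present point to the perfusion, which you can adjust for the other three. If distal filling stays poor, cannulate the thoracic aorta retrogradely for better pressure control.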